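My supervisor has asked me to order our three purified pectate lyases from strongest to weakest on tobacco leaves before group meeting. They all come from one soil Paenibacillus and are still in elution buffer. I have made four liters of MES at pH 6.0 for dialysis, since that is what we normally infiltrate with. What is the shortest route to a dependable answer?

Spend an afternoon on pH curves first. Enzymes from one organism can have very different optima, and your MES could make an excellent alkaline lyase look dead. Track product formation at 235 nm with 0.2% polygalacturonate and 0.1 mM calcium chloride, from about pH 3.8 to 10. Dialyze each enzyme into whichever phosphate-free buffer gives its highest rate. Infiltrate all three at 0.5 mg/mL with matched calcium, each alongside its own used dialysis buffer, which may harm leaves unaided. Order them by softening beyond that control, and show the pH values on your slide.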